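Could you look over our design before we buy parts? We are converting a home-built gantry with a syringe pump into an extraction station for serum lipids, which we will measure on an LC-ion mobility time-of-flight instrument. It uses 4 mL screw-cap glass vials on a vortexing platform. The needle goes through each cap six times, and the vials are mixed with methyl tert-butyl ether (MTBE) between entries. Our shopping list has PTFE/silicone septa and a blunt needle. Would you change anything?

Replace those septa with bare PTFE discs. On your gantry, as on a commercial robot, repeated entries will rupture the PTFE layer and mixing will rinse the underlying silicone into your extracts. Eliminating the backing should leave roughly a hundredth of the polysiloxane signal, or less. Swap the needle too, choosing a conical side-port tip, because blunt ones sometimes core these discs. Although the discs cannot close up again, they are workable with cooling and short waits. The benefit may differ on your hardware, so compare both closures in blanks given all six entries and full mixing.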